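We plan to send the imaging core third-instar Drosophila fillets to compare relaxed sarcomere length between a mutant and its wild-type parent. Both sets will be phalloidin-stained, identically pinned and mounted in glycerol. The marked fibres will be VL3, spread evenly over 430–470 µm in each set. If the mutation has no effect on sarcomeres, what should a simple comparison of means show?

With two genotypes, we ask whether something else that feeds the measurement differs between them. Gene-silencing RNAs, for instance, can look weaker merely because their reporter carries a longer target insert. In larvae the candidate is size: smaller third instars can have shorter sarcomeres, mimicking a defect. Labs report this inconsistently, so it needs checking wherever fibre lengths differ.

That bias requires unequal fibre lengths, however, and yours will have the same distribution in the same muscle. Your wild-type control also lacks Tubby, which shortens sarcomeres. Expect the means to agree within sampling error, probably near 8.5 µm. Your fibres already share a window within the customary 400–500 µm, so we will average per larva and compare the genotypes directly.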